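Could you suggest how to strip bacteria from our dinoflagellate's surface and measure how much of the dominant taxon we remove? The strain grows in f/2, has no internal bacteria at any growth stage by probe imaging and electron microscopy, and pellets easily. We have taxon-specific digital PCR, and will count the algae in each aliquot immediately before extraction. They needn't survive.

Losing algae during washes is the common worry, but your final counts let you express everything per cell. You will be crediting a lost signal to the outside of a cell, which is risky wherever the target also lives within. An algal endosymbiont can dwindle in sequence data after bleaching and be mistaken for a surface dweller, possibly because internal DNA is damaged or because it has a plentiful external stage.

Both explanations require an internal population, however, and your strain has none. Whatever you remove was outside.

Use an ordinary hypochlorite wash. Rinse the cells in sterile seawater, split them, treat one half, and rinse away the bleach. Count and extract both halves, then compare the taxon's 16S copies per algal cell. Report the decrease as surface signal removed.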